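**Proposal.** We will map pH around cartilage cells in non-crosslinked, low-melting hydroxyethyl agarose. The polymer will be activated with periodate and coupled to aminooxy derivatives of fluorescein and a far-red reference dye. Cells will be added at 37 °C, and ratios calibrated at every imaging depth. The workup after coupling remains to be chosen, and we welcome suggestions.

**Review.** Unequal attenuation of the two colours would be the usual objection, but calibration at each depth covers it.

More depends on the unstated assumption that both reporters are anchored. Porous materials can carry unattached molecules through long washes and shed them afterwards. Ordinary agarose does so with dyes for days to weeks, probably by noncovalent retention, and I suspect this derivative will too. If loose fluorescein leaves faster than the reference, the cells will seem to acidify their surroundings. The reverse would mask real acidification.

I recommend against relying on aqueous washing. In ordinary agarose, mobile dye becomes undetectable after dissolving 150 mg in 20 mL DMSO, precipitating with acetone and soaking overnight in 200 mL acetone. Try this on a cell-free portion, confirming that the modified polymer precipitates and still gels after rinsing and drying.

The acceptance test should be fluorescence recovery after photobleaching within the recast gel, as nonfluorescent washes cannot exclude slow release. Bleach several spots in each channel, follow them for about 500 seconds and extend one run to 1–2 hours. Include a water-washed control, and require the purified gel's recovery to be indistinguishable from zero for both dyes.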